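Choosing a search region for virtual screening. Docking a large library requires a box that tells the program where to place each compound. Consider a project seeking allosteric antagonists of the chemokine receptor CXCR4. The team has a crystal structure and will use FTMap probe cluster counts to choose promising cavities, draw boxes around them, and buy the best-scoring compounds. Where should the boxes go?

A docking run cannot find ligands for a cavity left outside its boxes, so pocket selection matters more than any later adjustment of scores. The familiar requirement of 16 clusters belongs to soluble proteins. Applied to GPCRs, it eliminates a sizeable minority of true allosteric sites, including the intracellular pocket of another chemokine receptor, CCR9.

Relative position is the more useful guide. Map the seven-helix domain with FTMap and FTSite, and take pockets that appear in the first three of either output (FTMap numbers these 0 to 2). Next, in each cavity, combine the counts of hot spots less than 5 Å apart, center to center, and admit any cavity that now ranks in the first three. This last step aids recovery of some established sites, but is unproven in prospective searches. Retain cavities reaching 16 as well, then exclude orthosteric and lipid sites.

Ranking's record rests mainly on crystals containing the modulator, and other structures may perform less well. Draw a box around each surviving cavity and assay compounds from every box.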